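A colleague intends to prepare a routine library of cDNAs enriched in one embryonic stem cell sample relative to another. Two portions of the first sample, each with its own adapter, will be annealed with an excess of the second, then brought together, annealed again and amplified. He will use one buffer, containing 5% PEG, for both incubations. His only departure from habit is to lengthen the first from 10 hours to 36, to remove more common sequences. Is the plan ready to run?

The plan needs one change, without which it will produce no library. He must raise PEG to 15% for the second hybridization.

His reasoning is natural, since more time with the driver, the cDNA supplied in excess, should remove more shared material. But when embryonic stem cell cDNA goes through suppression subtractive hybridization at a steady 5% PEG, first steps beyond about 18 hours leave nothing amplifiable. His usual 10 hours is inside that limit, and 36 is well outside it.

The likely explanation is that too few single strands survive to form hybrids with both adapters, which are the only ones that amplify efficiently. Heat damage to the template is another possibility. The correction is the same in either case.

The revised procedure should read as follows.

1. Mix each adapter-bearing portion with driver. A 35-fold excess is a working amount.
2. Denature, then anneal the portions separately in 5% PEG. He can keep 36 hours or extend to 45.
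3. Combine the portions and, at the same time, add one quarter of their actual combined volume of 55% PEG. For example, 16 µl takes 4 µl, giving 20 µl at 15%. Do not denature the pool.
4. Continue annealing for 24 hours.
5. Amplify as usual, then assess yield and enrichment of a transcript known to occur only in the first sample.

With this revision, the extra time does what he wanted. The library amplifies, and enrichment of a transcript missing from the driver improves more than tenfold. He should still expect a low background of shared sequences.

Returning to 10 hours would also give him a library at 5% PEG, though a less enriched one. I recommend approving the longer incubation with the PEG addition written into the pooling step.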